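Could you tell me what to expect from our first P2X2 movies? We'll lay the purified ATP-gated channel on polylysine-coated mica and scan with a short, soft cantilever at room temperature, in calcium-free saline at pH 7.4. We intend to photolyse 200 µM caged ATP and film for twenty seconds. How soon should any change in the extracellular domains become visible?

That may depend on how hard the sample is held, since your mounting has to prevent one kind of motion while permitting another. Surfaces don't necessarily make that distinction. They can pin down domains along with the whole molecule, and charged ones may also draw ligand away from it.

Your channel's relative P2X4 needs about 1 mM ATP and minutes to change shape on poly-D-lysine, probably for such reasons. On weakly adsorbing mica it responds within seconds of uncaging. I can't give you a time for P2X2, but I suspect your twenty seconds could be uneventful even with perfectly good protein.

For dynamics, use the weakest attachment that still lets you image. Soak freshly cleaved, uncoated mica in 1 M KCl with 10 mM Tris-HCl, pH 8.0, for 30 minutes, rinse, and adsorb the channel. Run this beside your coated mica with identical buffer and flash. If the coating interferes, the uncoated sample should respond sooner. Should the particles detach, move to a supported bilayer. If they merely roam, let them, and recover the detail by aligning and averaging about ten at each time after the flash.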